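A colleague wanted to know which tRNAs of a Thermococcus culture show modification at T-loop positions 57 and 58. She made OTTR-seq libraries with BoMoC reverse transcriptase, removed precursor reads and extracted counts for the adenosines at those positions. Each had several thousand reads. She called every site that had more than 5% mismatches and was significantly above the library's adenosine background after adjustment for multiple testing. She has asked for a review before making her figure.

The analysis is sound, and she can keep her cutoff.

A single 5% threshold causes trouble in these libraries when the candidates include G and C. Apparently unmodified positions of those bases often exceed 5%, and deep coverage makes the noisier ones significant even against their own base's background. Such candidates need a rate above 10% for a confident call.

Every candidate in her table is encoded as A. Background at A is lower, and a rate above 5% with adjusted p < 0.05 is the appropriate starting rule. This also covers m¹I57, which is made from adenosine and is scored against a reference A. A stricter threshold would risk losing partly modified sites for little benefit.

She should finish with the ordinary checks. A weak signal beside a very strong one deserves comparison with shadow patterns in tRNAs with known maps, although m¹I57 and m¹A58 can both be real. Her legend should also say that chemical identities are inferred from known positions. She can then draw the figure as planned.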